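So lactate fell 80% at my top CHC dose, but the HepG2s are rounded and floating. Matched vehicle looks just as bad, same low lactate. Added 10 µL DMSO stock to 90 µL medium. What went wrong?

The DMSO almost certainly killed them. Adding 10 µL to 90 µL gives 10% DMSO, and HepG2 cells are best kept at 0.5% or less. Dying cells make little lactate, and your vehicle shows the same drop, so the 80% can't be credited to CHC.

For the repeat, I would set it up this way:

- Make a stronger stock. CHC is usually used at millimolar concentrations, so 500 mM in DMSO gives 2.5 mM at 0.5% solvent. Check that the stock dissolves fully, then try 0.1, 0.3, 1 and 2.5 mM.
- Dilute into medium first. For the top dose, mix 5 µL of stock into 995 µL of warm medium, then replace the medium in each well with 100 µL. This also clears lactate made before treatment.
- Keep DMSO identical at every dose. Include vehicle and untreated wells, which should match in both appearance and lactate.
- Check the dosing medium for crystals and pH. CHC is an acid, so bring it back to 7.4 if needed.
- Sample early, at around 30 minutes, 1 hour and 4 hours. Transport effects show up quickly, before cell loss confuses the result. Later, lactate building up inside can restore export while CHC is still working. This varies between lines, so compare early and late rates in yours.

Start with freshly seeded cells, check viability at the end, and normalise lactate to cell number or protein. Also run a lactate standard with and without your top CHC concentration, because CHC absorbs in the near UV and can interfere with assays read at 340 nm. A convincing result is lactate falling with dose while the cells stay attached and viable. Before attributing that to limited export, check intracellular pH with a dye such as cSNARF1, since even a small fall slows glycolysis directly.

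If 0.5% DMSO still bothers your cells, run a solvent-only series from 0.1 to 0.5% and use the highest harmless level. If that leaves you unable to reach an effective CHC dose, AZD3965 at 10 to 100 nM needs very little solvent and avoids CHC's inhibition of mitochondrial pyruvate uptake, which can push lactate up. It blocks MCT1 but spares MCT4, so some export may remain.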